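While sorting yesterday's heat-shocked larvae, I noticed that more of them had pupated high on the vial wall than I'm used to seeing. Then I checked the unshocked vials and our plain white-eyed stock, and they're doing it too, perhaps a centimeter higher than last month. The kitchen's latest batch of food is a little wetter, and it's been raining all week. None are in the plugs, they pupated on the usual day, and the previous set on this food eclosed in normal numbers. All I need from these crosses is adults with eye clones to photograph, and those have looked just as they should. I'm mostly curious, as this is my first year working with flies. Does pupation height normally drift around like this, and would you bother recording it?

Yes, pupation height drifts all the time, and a centimeter is nothing to worry about. Wandering larvae tend to climb farther when the food is wet and the air is humid, so the new batch and a rainy week explain it nicely. Crowding, light and temperature shift it too. Since your unshocked vials and white-eyed stock are doing the same, there is no reason to suspect the heat shock or your crosses.

I wouldn't measure it. A line in your notebook such as "wetter food, rainy week, all stocks pupating a little higher" is plenty. With normal timing, normal eclosion and good clones, you can carry on and photograph your adults as planned.

If a future batch is wet enough that adults get stuck or the food slides when you flip vials, push a small strip of filter paper or folded tissue into it. That soaks up the excess and gives the larvae another dry place to pupate.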